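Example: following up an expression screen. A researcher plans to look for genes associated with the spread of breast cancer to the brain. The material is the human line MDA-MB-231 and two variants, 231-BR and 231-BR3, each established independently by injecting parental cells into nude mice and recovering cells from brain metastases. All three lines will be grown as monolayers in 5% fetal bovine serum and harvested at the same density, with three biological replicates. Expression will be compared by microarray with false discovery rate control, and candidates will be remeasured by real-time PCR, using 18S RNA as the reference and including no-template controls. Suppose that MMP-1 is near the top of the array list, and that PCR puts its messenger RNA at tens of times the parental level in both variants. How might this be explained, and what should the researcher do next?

Follow the message from its source. Cells pass through a mouse, regrow in matched cultures and yield RNA, which is copied and amplified. Transient responses to the brain should fade during regrowth, leaving heritable differences. Residual mouse cells are unlikely to persist or register in a human-specific assay. Extraction losses or variation in 18S would have to produce a bias of four to six cycles in both variants, which is implausible, especially with the array agreeing.

The larger question is which cells were left behind. Survival in a mouse, vessel crossing and recovery could favour MMP-1 producers in any organ. That is quite plausible for a collagenase, and two independent derivations do not exclude it. It limits any claim of brain specificity, but a generally useful metastasis gene could still help cells colonise the brain.

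The likeliest explanation is a real, stable increase, through selection of cells with high MMP-1 expression. Next, check that the message becomes secreted protein by ELISA, and measure activity, since MMP-1 is released as a proenzyme. Then test invasion and brain colonisation after knockdown with rescue. Include cells recovered from lung, bone or mammary tumours before calling the increase specific to brain.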